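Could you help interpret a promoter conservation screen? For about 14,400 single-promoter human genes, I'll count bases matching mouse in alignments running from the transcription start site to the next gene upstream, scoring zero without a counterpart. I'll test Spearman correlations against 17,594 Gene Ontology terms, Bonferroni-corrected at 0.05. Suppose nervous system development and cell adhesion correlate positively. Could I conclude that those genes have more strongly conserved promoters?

The interpretation depends on what the score measures. A count of matching bases is approximately the length of the upstream interval, multiplied by the fraction that aligns, multiplied by the identity within aligned sequence. Because the interval runs to the next gene, its length ranges from a few hundred bases to hundreds of kilobases or more. Identity within alignments varies far less.

Matches also need not reflect selection. Alignable human and mouse sequence is roughly two-thirds identical even when evolving neutrally. Scattered background matches would mostly add noise in equal-sized windows, but here they accumulate with length. As a rough illustration, a 2 kb interval that aligns completely at 90% identity scores 1,800, while a 100 kb interval with only 30% aligned at 67% identity scores about 20,000. The much less conserved region wins elevenfold.

This becomes a bias if spacing tracks function, and it does. Nervous system development and cell adhesion genes tend to lie in gene-poor regions with long flanking intervals, whereas many housekeeping genes are tightly packed. Length alone could readily produce both correlations. Spearman ranking preserves that ordering, and Bonferroni correction offers no protection against a real association with the wrong variable. Those long intervals may contain many conserved enhancers, but that is a different claim from stronger promoter conservation.

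Scoring missing counterparts as zero adds a probably smaller bias, since it confuses absent orthologues or alignment failures with promoter divergence and penalises rapidly changing gene families.

The result therefore would not establish more strongly conserved promoters. It would show more mouse-matching upstream sequence, most likely largely because there is more upstream sequence. The screen should be rerun with interval length alone as the score, which will probably recover the same terms. Promoter conservation should then be tested per base in a fixed window, such as the proximal 1 kb, among genes with clear orthologues, accounting for intergenic length, CpG content and local neutral divergence. Only associations surviving that analysis would support the claim.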